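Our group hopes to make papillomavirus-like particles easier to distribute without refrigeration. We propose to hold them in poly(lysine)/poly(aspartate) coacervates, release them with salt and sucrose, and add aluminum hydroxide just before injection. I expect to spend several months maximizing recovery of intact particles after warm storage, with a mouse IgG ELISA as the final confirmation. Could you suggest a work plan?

Bring the ELISA forward and begin with particles that have never been heated. Porcine parvovirus in partly dissolved poly(lysine)/poly(glutamate) coacervates, injected with alum, raises less binding IgG in mice than free virus despite remaining infectious. Your antigen and one polymer differ, so you cannot count on either a loss or a preserved response. Good particle recovery could nevertheless conceal the same problem, and you should check early.

First, view the treated preparation under a microscope at its final dosing concentration. A high recovery figure does not show that every droplet has dissolved.

Second, set up the decisive experiment. One group receives unheated particles from coacervates, another receives free particles in buffer, and a third receives free particles in the identical release solution. Hold antigen and alum constant, and add a control with polypeptides but no particles. The third group lets you see an effect of salt and sucrose before you redesign the polymers.

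Third, measure IgG against native particles over a range of serum dilutions. Report two ratios of geometric mean titers, with the coacervate group above each free-particle group, and give their confidence intervals. These describe binding and do not establish a change in neutralization.

Fourth, investigate any deficit at the bench. Combine equal antigen with alum in buffer, in release solution, and in release solution with both polypeptides. Spin, then compute the adsorbed share as 1 − (supernatant antigen / total antigen). Parallel tubes lacking alum keep settled droplets from being counted as adsorption.

Fifth, try the remedy that the controls suggest. If the solution alone hurts adsorption or IgG, dilute or exchange it, checking that falling salt does not bring droplets back. Otherwise, try separating out the polypeptides before adding alum, and quantify particle loss. Shorter or charge-patterned chains may release more readily, though shortening can reduce heat stability. Retest any revised preparation in mice.

Commit the months of storage work only to a formulation whose unheated antibody response you have measured and found acceptable.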